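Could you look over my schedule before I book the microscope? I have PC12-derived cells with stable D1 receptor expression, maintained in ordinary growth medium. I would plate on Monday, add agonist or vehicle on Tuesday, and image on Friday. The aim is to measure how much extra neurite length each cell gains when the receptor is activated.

Your schedule assumes the receptor is idle until Tuesday, but such cells grow neurites unprompted, apparently responding to dopamine they secrete. That shrinks the difference you want.

Start maintaining them in the antagonist haloperidol (10 µM) now, including Monday's plating. On Tuesday, wash it out thoroughly and substitute 10 µM reserpine, which empties dopamine stores while leaving D1 available. Add agonist or vehicle, keeping reserpine in both until Friday, and report the difference between them. Only one line supports these concentrations, so use a spare plate to check for healthy, responsive cells.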